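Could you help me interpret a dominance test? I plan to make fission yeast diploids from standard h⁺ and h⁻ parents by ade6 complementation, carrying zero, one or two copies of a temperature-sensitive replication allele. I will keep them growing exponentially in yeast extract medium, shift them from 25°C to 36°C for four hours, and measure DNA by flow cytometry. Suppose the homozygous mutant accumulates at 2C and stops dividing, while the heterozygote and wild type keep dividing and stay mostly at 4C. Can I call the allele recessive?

Yes, that result would mean the allele is recessive for this growth defect, and your diploids are suitable for showing it.

Diploids made this way need extra care when they are starved of nitrogen to induce meiosis. Even wild-type cultures can then contain cells that mate or fail to express both mating types, probably because the mat1 locus is unstable. A cell that never entered meiosis looks like one blocked before replication, and a fused pair can pass for a replicated cell.

Your cells will be growing in rich medium throughout. You are not inducing mating or meiosis, and a cell does not need to express both mating types to replicate during vegetative growth. You can therefore run the test in the usual way.

1. Pick a few independent, fresh diploids of each genotype, and confirm that they are diploid, so that you are really testing two alleles in one cell.
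2. Grow them at 25°C, diluting as needed to keep them exponential until the last sample.
3. Sample each culture before the shift and during the four hours at 36°C. Count cells as well, because a histogram alone does not show that a culture is dividing.
4. Fix the samples in 70% ethanol, treat them with RNase, and stain the DNA under identical conditions.
5. Gate out debris and clumps, and use the growing wild-type diploid to locate 4C. Most growing fission yeast cells are in G2, so this should be its main peak.
6. Compare the heterozygote with both homozygotes at each time. The homozygous mutant shows that the shift worked, and the wild type shows the effect of temperature alone.

If the heterozygote matches the wild type in both DNA profile and cell increase, report the allele as recessive for vegetative replication at 36°C, and keep using these strains.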